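A treatment that is kept up often achieves less than its beginning promises. The yeast Candida, given fluconazole with cyclosporin A, dies back for a day but can regrow by the third. With a different partner drug, early killing is similar and counts stay down.

Likewise, dividing lung cells kept in chromate for weeks can hold much less chromium than after one day, despite fresh doses. Neither case is explained, but in both an early measurement misrepresents the long exposure.

Exercise.

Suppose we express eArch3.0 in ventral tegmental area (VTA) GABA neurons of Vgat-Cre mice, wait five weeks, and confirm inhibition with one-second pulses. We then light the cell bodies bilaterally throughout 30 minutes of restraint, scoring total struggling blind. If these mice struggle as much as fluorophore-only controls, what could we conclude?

Solution. The intervention is verified over a second and relied on for half an hour. Responses can shrink under sustained exposure, so the pulses, like the first-day yeast counts and chromium levels, vouch only for the start. If firing returns, most struggling is scored under weak inhibition, and neurons that matter could be declared dispensable. The null result would be inconclusive.

As with the partner drugs, which agent lasts must be learned by measurement. In these neurons, eArch3.0 inhibition can wane within a minute, for unknown reasons, whereas eNpHR3.0 can remain effective for 30 minutes. Repeat with eNpHR3.0 and continuous 532 or 561 nm light at about 10 mW, lighting controls identically. Results differ among laboratories, so first record firing with optrodes through a full session. Express it as a percentage of light-off firing during restraint, in bins of seconds for the first minute and minutes thereafter, and require late suppression to be about as deep as early suppression.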